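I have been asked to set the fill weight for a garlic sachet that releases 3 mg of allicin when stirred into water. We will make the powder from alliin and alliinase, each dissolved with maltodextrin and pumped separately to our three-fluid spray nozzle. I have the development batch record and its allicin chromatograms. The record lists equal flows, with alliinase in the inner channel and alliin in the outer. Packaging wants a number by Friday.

The fill weight is 3 mg divided by the allicin released per gram, so I first need a powder worth basing it on. This channel assignment can cost a fifth or more of the yield, making every sachet at least a quarter heavier than necessary.

Alliinase tolerates mild drying in maltodextrin. The larger danger is that it makes unstable allicin during drying. Small alliin molecules probably diffuse into the core, where the enzyme stays wet and active longest. That movement is inferred, but I can check the yield myself.

I will request a batch with alliin inside and alliinase outside, keeping the outlet at or below 50 °C. I will dissolve both batches, wait an hour, and assay them beside a blend of separately dried ingredients at matching loadings. If the old batch is low and fresh enzyme cannot restore it, its alliin was already lost.

Once the new powder matches the blend, I will calculate the fill from its measured release and specify moisture-tight sachets.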